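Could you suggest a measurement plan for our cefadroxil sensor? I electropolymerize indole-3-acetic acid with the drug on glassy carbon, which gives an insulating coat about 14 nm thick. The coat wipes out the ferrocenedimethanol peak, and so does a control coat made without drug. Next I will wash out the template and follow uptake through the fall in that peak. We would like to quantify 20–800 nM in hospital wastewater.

Switch to ferricyanide. Uptake lowers the current only if the emptied film still hinders the probe. Extraction leaves the coat more porous and perhaps half as thick, so ferrocenedimethanol, though blocked today, may then react almost freely and miss binding. Ferricyanide's suppressed signal on this anionic polymer is what you need.

1. On both film types, record peaks when bare, coated, extracted (I₀) and rebound (I). Use differential pulse voltammetry in 10 mM ferricyanide in pH 7.4 phosphate buffer.
2. Extract for 30 minutes in stirred 0.1 M NaOH. I₀ should rise substantially yet remain clearly below the bare peak.
3. Incubate in stirred, probe-free sample for about 30 minutes, rinsing with the same volume of water before and after.
4. Plot S = (I₀ − I)/I₀ against log concentration over 10–1000 nM, using a fresh film for each measurement.
5. Calibrate the control too, since much of the response may be nonspecific. Check blanks, spiked wastewater and analogues such as cefalexin.

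Evidence for this probe ranking is narrow. If ferricyanide stays fully blocked, compare probes through all four stages and choose by S and its margin over the control.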